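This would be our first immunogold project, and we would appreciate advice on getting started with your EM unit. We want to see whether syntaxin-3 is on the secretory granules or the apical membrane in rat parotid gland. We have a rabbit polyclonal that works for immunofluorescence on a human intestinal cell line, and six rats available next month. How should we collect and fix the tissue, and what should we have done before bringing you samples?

We would suggest light perfusion fixation and Tokuyasu cryosections, which preserve membranes and antigenicity well. First, though, please establish that the antibody works in rat parotid, since staining a human cell line doesn't guarantee that.

Compare the immunogen with rat syntaxin-3 and blot parotid lysate beside kidney, looking for a band near 33 to 35 kDa. Test against recombinant syntaxins 2 and 4 too, since these similarly sized relatives are also in acinar cells and could put convincing gold on the membranes you're comparing. If either reacts, adsorb the antibody against it and retest on blots and sections.

Then use one rat for a pilot, immersing pieces in 4% formaldehyde alone or with 0.1% or 0.2% glutaraldehyde. Do immunofluorescence on cryostat sections, quenching with 50 mM glycine, with phalloidin to outline the lumina and kidney as a positive control. Choose the strongest fixative that retains bright staining, as gold labelling is usually weaker. If none does, try another antibody before using more animals.

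Use a second rat for an EM trial, leaving three for the study and one spare. Fast them overnight with water, if your approval allows, because feeding discharges granules. Under terminal anaesthesia, perfuse briefly with PBS, then with about 200 to 300 ml of fresh EM-grade fixative in 0.1 M phosphate buffer, pH 7.4. Take care not to collect the neighbouring exorbital lacrimal gland. Cut 1 mm cubes, fix for another two hours and bring them in 1% formaldehyde at 4 °C, without freezing or osmium.

Please book a date with us before starting, and bring your images, blot and antibody. We would begin with 10 nm protein A gold and the primary at up to ten times its immunofluorescence concentration, alongside non-immune rabbit IgG and no-primary controls, though neither reveals cross-reaction with other syntaxins. LR White embedding is an easier alternative to section, though membranes are less distinct.

Plan to count gold per micrometre of granule, apical and basolateral membrane, with mitochondria as background. Gold can sit 20 to 30 nm from its epitope, so score granules touching the apical membrane separately.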